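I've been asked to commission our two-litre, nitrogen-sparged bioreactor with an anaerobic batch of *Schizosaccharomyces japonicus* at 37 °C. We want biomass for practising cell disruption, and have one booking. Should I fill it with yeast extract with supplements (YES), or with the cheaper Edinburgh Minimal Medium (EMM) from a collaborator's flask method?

Either way, I'm staking a single run on performance in someone else's equipment. When a method works in only some hands and the deciding variable is unknown, copying the listed settings can't assure success.

EMM is that sort of choice. This yeast needs no added sterols and can grow about as fast without oxygen as with it in EMM at 37 °C, but results vary between laboratories, without explanation. I can only suspect trouble in a reactor. Still, a stalled batch would cost the booking, and I'd probably blame the hardware.

We don't need a defined medium, so I'll choose YES, a tested alternative, without ergosterol or Tween 80. Beforehand I'll grow an anaerobic YES preculture to the end of exponential phase and check that a second passage grows. Before any later switch to EMM, I'll pilot it in this vessel from an anaerobic EMM preculture, against aerobic EMM and anaerobic YES.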